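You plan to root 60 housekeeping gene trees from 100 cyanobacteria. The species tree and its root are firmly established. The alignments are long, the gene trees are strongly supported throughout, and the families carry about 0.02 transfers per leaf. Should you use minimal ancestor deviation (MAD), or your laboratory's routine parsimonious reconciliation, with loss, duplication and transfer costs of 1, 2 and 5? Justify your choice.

Model answer: A doubtful species tree is the obvious worry, but this one is secure.

Reconciliation infers a root from how cheaply conflicts between trees can be explained, so it becomes unreliable when conflicts abound. Frequent transfer or appreciable tree error lets MAD overtake it, and heavy transfer sends its roots tipward. Neither condition holds here. The trees are reliable, and 0.02 transfers per leaf is well below the rough limit of 0.05.

In this range, reconciliation is the preferred method. The laboratory already charges 5 per transfer, which places roots better than the default of 3. Run the routine as it stands, and take each family's lowest-cost root.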